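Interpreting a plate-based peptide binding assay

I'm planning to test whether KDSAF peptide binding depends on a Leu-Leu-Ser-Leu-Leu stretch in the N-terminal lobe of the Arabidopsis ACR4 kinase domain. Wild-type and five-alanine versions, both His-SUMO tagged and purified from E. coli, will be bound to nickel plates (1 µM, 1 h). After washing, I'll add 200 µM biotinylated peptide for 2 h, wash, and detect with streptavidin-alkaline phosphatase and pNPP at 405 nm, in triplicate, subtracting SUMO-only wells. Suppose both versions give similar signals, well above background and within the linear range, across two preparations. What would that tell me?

Let's ask what else differs between the wells. Five alanines could disturb the kinase fold, but that would chiefly complicate a loss of binding, and we have retained binding. For damage to conceal a lost site, new stickiness or extra plate loading would have to replace the missing signal almost exactly in both preparations. With the same tag and coating conditions, that is an unlikely coincidence.

Our subtraction cancels binding to the plate and SUMO, but not background contributed by the kinase preparations themselves. Wells without peptide and competition with unlabelled versus scrambled peptide would check that, and we would want them before calling the binding sequence-specific.

We should also remember that 200 µM peptide could saturate both proteins despite different affinities, even with linear colour development. However, bound peptide must survive washing and detection, so destroying its main contact should still reduce the signal substantially. A modest change could escape us.

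We would conclude that the Leu-Leu-Ser-Leu-Leu side chains are not required for the KDSAF binding measured here, and that the peptide probably binds elsewhere on the domain. We could not claim identical affinities, which would take a peptide titration.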